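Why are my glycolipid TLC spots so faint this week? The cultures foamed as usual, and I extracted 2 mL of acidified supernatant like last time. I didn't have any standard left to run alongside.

My first suspect is the stain or heating, though without a standard you can't yet separate that from poor recovery. Foam only weakly reassures, since proteins and quite small amounts of surfactant both produce it.

1. The stain may be old or the plate underheated. Spot some rhamnose or glucose at about 1 mg/mL on a scrap of plate, apply your sugar stain and heat at about 110 °C for five to ten minutes. If that is faint too, make fresh reagent and check the heater.
2. The pH may have been off, since the same acid dose can act differently in a different culture. Confirm pH 2 to 3 with paper, extract twice more and pool. For rhamnolipids in ethyl acetate, aim for about 3, since excess acid can also cost product by trapping it in a layer between the liquids.
3. You may have loaded less. Redissolve the dried extract in about 50 µL of methanol, rinsing the walls, and run 2, 5 and 10 µL, drying between applications.
4. The cultures may have made less. If the stain works and re-extraction doesn't help, compare growth and harvest time with the last batch, and extract 10 mL or sample a day later.

Do the sugar test first, as it takes minutes. If any earlier extract or frozen supernatant survives, run it alongside as a positive control, and save aliquots of your next good extract for the same purpose.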